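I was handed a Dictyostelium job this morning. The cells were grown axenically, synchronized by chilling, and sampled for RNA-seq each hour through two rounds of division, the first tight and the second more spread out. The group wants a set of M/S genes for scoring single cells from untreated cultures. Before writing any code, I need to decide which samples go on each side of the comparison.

Ordinarily I'd center on the tightest division, but here that could make growing G2 cells score as M/S. The RNA runs ahead of visible division, so growth transcripts are already cresting as that wave finishes. The first cycle also reproduces the normal M/S program poorly, perhaps because of the chilling.

So I'll use the hours before division two, selecting genes that peak at 5–7 hours and are significantly higher than at 3 hours. Hours 0–2 stay out. The timing isn't firmly established, so I'll check when the untreated cells' cluster markers peak.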